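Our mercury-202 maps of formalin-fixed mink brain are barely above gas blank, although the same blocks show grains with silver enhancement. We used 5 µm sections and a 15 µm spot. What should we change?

Ablate more tissue per pixel first. Going from 15 to 50 µm gives about eleven times the area, and cutting at 10 to 20 µm adds another two to four times if you ablate right through. Silver enhancement makes tiny mercury clusters visible, so clear grains can accompany a very low average concentration.

Try a few lines through a grain-rich region on an unstained adjacent section, at about 50 µm/s and 20 Hz. Measure only mercury-202 and one tissue marker, giving mercury 100 to 200 ms dwell. Run a mercury-spiked gelatin standard of a few µg/g alongside.

If the standard is also weak, look at tuning and background. A high blank usually comes from the gas or carryover, so fit a gold trap on the helium line, clean the cones, replace the transfer tubing and run strong standards last.

If only the tissue is weak, measure total mercury in an offcut. Fixation and processing can remove some mercury while leaving the insoluble deposits that stain, so compare with frozen tissue if you have any, and avoid baking sections.

Should levels prove too low to map, report bulk mercury by region and use the grains for localisation. They show only reactive inorganic deposits, so grain-free areas may still hold mercury. Silver and bismuth also seed grains, so if either exposure is plausible, pretreat an adjacent section with potassium cyanide (following your lab's safety procedures) to remove silver before staining. Grains that persist point to mercury or bismuth. Mapping silver on enhanced sections also works, but only as a qualitative proxy.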